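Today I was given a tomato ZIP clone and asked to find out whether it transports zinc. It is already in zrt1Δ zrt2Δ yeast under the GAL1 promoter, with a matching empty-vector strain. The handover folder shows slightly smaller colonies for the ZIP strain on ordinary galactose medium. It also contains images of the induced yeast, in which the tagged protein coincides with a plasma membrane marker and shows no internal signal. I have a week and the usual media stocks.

I should run ordinary low-zinc complementation. The smaller colonies would send me another way if this were an ER or Golgi ZIP, since those can apparently slow an uptake mutant by releasing stored zinc into the cytosol. Rescue by TPEN would then be my first test. This protein, however, is at the plasma membrane in the very cells I will assay. It is not placed to empty an organelle, and the relevant question is whether it can replace the missing importers.

First, I will streak out the ZIP strain, the vector strain and a positive control expressing ZRT1 from the same backbone. I will take three independent transformants of each so that one odd clone cannot decide the answer.

Second, I will grow them overnight in selective raffinose medium, which avoids glucose repression. I will wash the cells to limit zinc carryover, adjust them to an OD600 of 1, and make four tenfold dilutions.

Third, I will pour selective 2% galactose plates with 1 mM EDTA to restrict external zinc, adding a range of ZnCl₂ concentrations. I need a condition where the positive control grows and the vector barely does. I will also pour zinc-replete plates without EDTA to check loading, and low-zinc glucose plates to check dependence on induction.

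Fourth, I will spot 5 µL of every dilution, incubate at 30 °C, and photograph the plates from day three to day five.

Finally, I will score the conditions that separate my controls. If the tomato ZIP lets cells outgrow the vector on low zinc, and only when induced, I will report complementation consistent with zinc uptake. A slight growth cost on ordinary medium would not undo that reading. If it fails while ZRT1 works, I will report no detectable complementation under these conditions, bearing in mind that the tag could impair activity.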